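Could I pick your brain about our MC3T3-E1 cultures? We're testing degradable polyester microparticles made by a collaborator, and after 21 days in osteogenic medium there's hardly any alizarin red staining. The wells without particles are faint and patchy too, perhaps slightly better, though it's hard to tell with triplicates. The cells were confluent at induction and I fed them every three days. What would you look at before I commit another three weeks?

Sort out the particle-free controls first, because until they mineralize you can't judge the particles. I'd check these, in order:

1. The cells are the likeliest problem. Subclones 4 and 14 mineralize well, while 24 and 30 barely do, and the parental line is variable. High passage or repeated overgrowth also erodes the response. Thaw an early vial of subclone 4 and split the stocks before confluence.

2. The ascorbate may be spent. It decays quickly in medium, leaving too little collagen to mineralize. Add 50 µg/mL fresh at each feed, ideally every two days, or use about 200 µM of the more stable ascorbic acid 2-phosphate.

3. Phosphate or serum may be limiting. Use alpha-MEM with 10% FBS and 10 mM beta-glycerophosphate, and try a serum lot that has supported mineralization for someone else.

4. The stain may be off. Use 2% alizarin red at pH 4.1 to 4.3 for 20 to 30 minutes after fixation, and wash gently with water so the cell sheet stays attached. A known mineralized sample will check this in an afternoon.

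The quickest way to separate the culture problems is a small plate comparing current and fresh cells in two serum lots, with fresh supplements and uninduced controls. Measure ALP at days 7 to 10. If only the fresh cells respond, replace your stock. If the response follows the serum, switch lots, and if everything responds, suspect the old supplements or stain. Keep spare wells to days 21 and 28, since ALP doesn't guarantee mineral.

Include a few wells with 100 ng/mL BMP-2 as a positive control. If even those fail, get new cells or move to primary marrow stromal cells.

When you bring the particles back, run cell-free particle wells, since they can hold dye or collect mineral. Watch for yellowing medium too, as acid from degrading polyester can suppress mineralization. Extracting the stain with 10% cetylpyridinium chloride and reading at 562 nm will make modest differences easier to judge.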